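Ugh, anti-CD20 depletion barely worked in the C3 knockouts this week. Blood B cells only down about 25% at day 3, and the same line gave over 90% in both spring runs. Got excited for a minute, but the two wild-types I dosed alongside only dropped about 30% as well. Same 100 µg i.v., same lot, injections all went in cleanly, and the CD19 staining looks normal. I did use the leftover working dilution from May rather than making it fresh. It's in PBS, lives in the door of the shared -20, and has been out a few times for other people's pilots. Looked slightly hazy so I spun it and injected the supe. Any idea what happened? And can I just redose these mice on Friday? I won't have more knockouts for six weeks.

Your May dilution has almost certainly gone off. The wild-types failed too, so this says nothing about C3. Dilute antibody in PBS aggregates with repeated freezing and thawing, and the haze was probably your antibody, which you then spun out. Microbial growth could also cause haze, so retire the tube either way.

To check, compare the supernatant's A280 with a fresh dilution, using about 1.4 for 1 mg/ml IgG. A low reading confirms loss, although a normal one doesn't prove activity. Better still, give two spare wild-types 100 µg from the stock now and bleed them the next day, when blood depletion should already be obvious. If that fails too, get a new vial before touching the knockouts.

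You can redose on Friday, provided your animal protocol covers it. The main catch is the antibody's species. With a mouse antibody I'd go ahead. With a rat or other foreign antibody, anti-drug responses can appear from about a week, and aggregates encourage them, so redose as early as possible. Watch the mice for an hour afterwards, since lacking C3 won't protect them from IgG-mediated anaphylaxis.

Bleed just before dosing for a new baseline, give 100 µg freshly diluted, and redose the two wild-types alongside, ideally with a couple of naive ones. Take absolute CD19 counts at days 1, 3 and 7. If only the naive mice deplete, suspect anti-drug antibodies and switch to a mouse anti-CD20.

If you just need B cell depleted knockouts, these should serve well. If you're measuring depletion kinetics or C3 dependence, report them separately as a redosed cohort, because the surviving cells have already seen antibody, and confirm with the new mice in six weeks.

From now on, dilute on the day and store the stock as the datasheet directs, usually concentrated at 4°C. Tell whoever borrowed that tube, too, as their pilots may have been underdosed.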